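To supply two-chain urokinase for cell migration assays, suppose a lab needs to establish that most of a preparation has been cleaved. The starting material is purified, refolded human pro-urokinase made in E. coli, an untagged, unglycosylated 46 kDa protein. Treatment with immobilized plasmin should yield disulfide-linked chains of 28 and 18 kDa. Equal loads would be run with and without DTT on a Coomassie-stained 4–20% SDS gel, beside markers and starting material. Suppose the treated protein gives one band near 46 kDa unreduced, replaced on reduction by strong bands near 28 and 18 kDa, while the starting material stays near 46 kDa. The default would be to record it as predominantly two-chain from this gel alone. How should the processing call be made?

Let's think about whether anything other than two-chain urokinase could give that pattern. Plasmin can cut at more than the activation site, and the obvious second site is after Lys135, which releases the amino-terminal fragment and gives low-molecular-weight urokinase. But that cut lies outside the disulfide joining the chains, so the pieces would separate even without DTT. You have one unreduced band near 46 kDa, which rules out much of that product.

Could the bands be plasmin shed from the beads? Its light chain runs near 25 kDa, but enough to stain strongly would bring a heavy chain and an extra unreduced band too. It also wouldn't explain the disappearance of the 46 kDa band.

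Then there's DTT, which unfolds the protein as well as separating its chains, and so might expose it to a trace of protease in the sample buffer. However, plasmin and urokinase both depend on their own disulfides, so SDS and DTT should disable them too. Digestion of an unfolded chain with so many lysines and arginines should also give assorted fragments, rather than near-complete conversion to the two expected ones. And the starting material stays at 46 kDa, so neither DTT alone nor earlier nicking in E. coli explains the split.

Refolding can leave scrambled disulfides, but disulfide-linked multimers would run higher in the unreduced lane. Misfolded monomers could be hidden, and the gel can't place the cut to within a few residues. Thrombin, for instance, cuts two residues away and gives a nearly inactive two-chain form. Here, though, the enzyme is plasmin, which favors the activation bond, and the call concerns how much is cleaved, without assigning a specific activity.

Is Coomassie quantitative enough for "most"? The two chains may bind dye differently, but we needn't compare them with each other. Uncleaved protein would remain at 46 kDa after reduction, and the equally loaded, reduced starting material shows how that band looks with no conversion. If half remained, it would be plain to see. With no tag or glycans to complicate the sizes, 28 and 18 kDa also account for the whole molecule.

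I'd record the preparation as predominantly two-chain from this gel alone.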